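"Short chains cannot clump these beads" would be a hasty reading of a row of unchanged tubes. Polymer-coated beads need far more short-chain polyethylene glycol than scaling from long chains predicts, possibly because small coils enter the coating. A series built on that prediction can simply stop too soon. In general, a test range inherited from different material may never reach the behavior being sought.

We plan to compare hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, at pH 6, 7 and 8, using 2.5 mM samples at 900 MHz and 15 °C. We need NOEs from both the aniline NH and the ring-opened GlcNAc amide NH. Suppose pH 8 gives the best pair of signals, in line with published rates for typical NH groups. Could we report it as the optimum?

The trials end just where an estimate from other substances says they should. Such a design can appear to confirm the estimate, because any better value beyond it leaves the last trial as the winner.

**Match the parts**
- Scaling from long chains corresponds to using typical NH rates.
- The short chains correspond to the two linker protons.
- The highest dose corresponds to pH 8.

Unlike unchanged tubes, a passable spectrum gives no warning. We would report too low an optimum, having shown only that 8 beats 6 and 7.

**What to know and do**

This linker's reported optimum is pH 9.4, where typical rates wrongly predict loss of the amide. The exact value may vary with buffer and temperature.
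- Extend the 1D series to about pH 10, tightly spaced above 8.5, in 95% H2O/5% D2O at 15 °C.
- Select the NOESY pH by the weaker of the two signals.
- Assign proton and carbon shifts there and at pH 6. Close agreement supports a shared conformation, while substantial changes mean that the structure may apply only in alkali.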